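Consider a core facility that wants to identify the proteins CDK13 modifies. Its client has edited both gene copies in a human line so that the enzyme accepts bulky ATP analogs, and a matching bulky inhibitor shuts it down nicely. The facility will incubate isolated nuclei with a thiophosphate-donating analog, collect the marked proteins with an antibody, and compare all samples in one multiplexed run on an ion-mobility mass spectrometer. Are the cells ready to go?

Most people would simply harvest that line. But a kinase can be fully inhibitable and still label too weakly for mapping, whichever instrument follows. So express additional tagged, analog-sensitive CDK13 in the edited cells. Confirm the increase by immunoblot, then pull down the tag and check for cyclin K. Compare thiophosphate blots with and without the extra enzyme, because evidence for the benefit is narrow. Extra kinase can hit unnatural targets, so check candidates by inhibition at normal expression. If the original line already labels strongly and specifically, known substrates included, use it.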